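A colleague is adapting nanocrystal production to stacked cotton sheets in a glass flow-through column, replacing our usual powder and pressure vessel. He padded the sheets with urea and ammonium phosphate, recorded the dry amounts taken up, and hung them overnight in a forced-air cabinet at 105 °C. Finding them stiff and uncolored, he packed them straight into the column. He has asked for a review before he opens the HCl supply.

The sheets should go back into the cabinet. He has established that they are dry, but urea breaks down slowly below its melting point, and much of it probably remains. Incompletely cured cellulose that still carries its reagents blackens almost as soon as HCl gas reaches it, even without heat. The damage is permanent, and changing the vessel does not remove the residues.

He should weigh several marked sheets at intervals during ventilated heating at 105 °C, dividing each mass by that sheet's initial dry solids. The approximate target is one minus the urea fraction of those solids. He must wait past the linear decline until the slower loss of labile products has nearly ended, allowing two to three days. Heating far beyond that acidifies and browns the cotton.

That estimate comes from one sodium phosphate formulation. Ammonium phosphate probably poses the same risk, but its plateau may differ, and hanging sheets may cure at another rate. He should therefore follow his own curves and run one offcut through the column first. A black offcut means the stack needs more curing.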